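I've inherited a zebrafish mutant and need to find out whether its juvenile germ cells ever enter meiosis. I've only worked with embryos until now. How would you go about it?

I'd stain juvenile gonads for Sycp3 and Vasa (Ddx4), comparing mutants with wild-type siblings. Vasa tells you whether germ cells are there, and Sycp3 whether they have begun building meiotic chromosome axes.

1. Incross heterozygotes and rear at low, even density. Sample at about 21, 28 and 35 days, aiming for eight to ten fish per genotype at each age. Record standard length and compare fish of similar size, because gonad development follows growth more closely than age. Check that your animal approval covers these stages.
2. Euthanise, take a tail clip for genotyping, remove the head and open the belly. Fix in 4% paraformaldehyde overnight at 4°C.
3. Look for the gonads as two thin, translucent strips flanking the swim bladder. They easily come away with the gut, so practise on spare wild types and leave them attached to the body wall through staining.
4. Permeabilise in PBS with 0.5% Triton, block, and incubate with primaries overnight at 4°C, starting around 1:200. Choose antibodies shown to work in zebrafish and raised in different hosts. Add secondaries and DAPI, then dissect out the gonads and take confocal stacks.
5. Count the fraction of Vasa-positive cells with Sycp3 threads in each fish. Short stretches at one side of the nucleus, followed by longer threads, indicate early prophase. Isolated blobs aren't enough.

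Germ cells without threads, when matched siblings have plenty, suggest failed or delayed entry. Threads without larger oocytes or sperm suggest entry followed by arrest. If germ cells are missing, look earlier, around 10 to 14 days, since they may have died before meiosis.

Before concluding that they never enter, examine fish at two to three months too. Males begin meiosis later, and mutants that lose oocytes usually become male, so an all-male adult population is a useful clue.

If dissection or antibodies give trouble, H&E sections of whole trunks will reveal meiotic stages, and in situs for sycp3 or dmc1 provide independent support.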